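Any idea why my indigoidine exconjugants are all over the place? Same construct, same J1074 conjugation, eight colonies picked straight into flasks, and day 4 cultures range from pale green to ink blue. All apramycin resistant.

My best bet is uneven inoculum from picking colonies straight into flasks. Colonies differ in size, age and sporulation, so the cultures grow and pellet differently and reach production at different times. Indigoidine also fades in ageing cultures and can be reduced to a colourless form when oxygen runs short, so one look on day 4 exaggerates the spread. Pale green is usually just a little blue in yellow medium.

Next most likely is that the picks are mixed. Primary exconjugants can carry along nonrecombinant J1074 and live E. coli donor, which is itself apramycin resistant. Streak all eight to single colonies twice on MS agar with 50 µg/mL apramycin and 25 µg/mL nalidixic acid, then make spore stocks. Streak the palest and darkest flasks too, including on LB at 37 °C overnight to reveal donor.

The third possibility is a real genetic difference. The synthetase gene can pick up mutations or deletions while the marker survives, and phiC31 vectors can integrate in tandem or at a secondary site in J1074. If your vector replicates, copy number variation moves up the list, so maintain selection or switch to an integrating one.

The quickest way to tell these apart is to rerun two pale and two dark purified clones in triplicate. Grow 48 hour TSB seeds from similar spore numbers, then inoculate matched biomass, about 2%, into 50 mL in 250 mL baffled or spring flasks. Sample daily from days 2 to 5. Much of the pigment is insoluble, so extract whole broth with about nine volumes of DMSO, spin, and promptly read near 600 nm against an empty-vector extract, normalizing to dry weight.

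If the clones converge, it was inoculum or purity. If replicates still scatter, look at aeration and pelleting. If the ranking holds, sequence the cassette and check copy number by qPCR. Keep three verified clones that agree, and freeze them early, because nonproducers can take over during passaging.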